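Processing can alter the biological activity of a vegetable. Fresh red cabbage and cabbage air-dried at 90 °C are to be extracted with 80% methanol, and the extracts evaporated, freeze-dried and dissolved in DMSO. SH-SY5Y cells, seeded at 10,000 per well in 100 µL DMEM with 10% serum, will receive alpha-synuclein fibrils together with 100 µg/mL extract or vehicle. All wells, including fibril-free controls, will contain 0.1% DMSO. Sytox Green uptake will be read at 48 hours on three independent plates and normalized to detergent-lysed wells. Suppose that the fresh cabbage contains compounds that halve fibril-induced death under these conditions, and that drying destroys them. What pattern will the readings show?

I picture a cell receiving fibrils and extract together. It sits in serum-containing medium with a well-tolerated 0.1% DMSO, meets fibrils over the following hours, and admits Sytox Green only if its membrane eventually fails. Some cabbage compounds will decay during the 48 hours, but the stated protection applies under these conditions, so that is already accounted for.

Could the extract itself kill the cell? Cabbage can supply isothiocyanates, and polyphenols can generate peroxide in medium. To hide the protection, the fresh extract would have to kill about as many cells as it rescues. Yet much of a crude methanolic extract is sugars, acids and salts, so 100 µg/mL probably delivers only low micromolar amounts of reactive compounds, with serum buffering their effects. Substantial killing seems unlikely, and fibril-free wells containing each extract would reveal it.

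At reading time, a dead cell's DNA binds the dye, and its fluorescence must pass through whatever pigment remains. If fresh extract absorbed more light than dried extract, it could imitate protection. Assuming anthocyanins make up a few percent of the extract, I estimate a few micromolar and an absorbance of at most a few hundredths over a roughly 3 mm depth. They also fade at neutral pH and 37°C. That is far short of the approximately 0.3 needed to halve the signal, and lysed wells with matching extract would correct the remainder.

I therefore expect low readings in fibril-free wells, raised readings with fibrils plus vehicle, and about the same raised readings with fibrils plus dried extract. Fresh extract should bring the reading halfway back to baseline. For illustration, if baseline death is 5% of the lysed signal and fibrils raise it to 35%, fresh extract would give about 20% and dried extract about 35%. It is the fibril-induced excess that halves.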